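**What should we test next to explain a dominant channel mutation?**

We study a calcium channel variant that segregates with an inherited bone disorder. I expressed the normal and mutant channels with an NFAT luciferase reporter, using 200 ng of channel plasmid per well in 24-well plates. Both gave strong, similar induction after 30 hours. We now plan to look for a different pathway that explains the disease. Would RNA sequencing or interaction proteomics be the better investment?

The usual approach is to read the reporter after a day or two and cross off the pathway if the variants match. Its flaw is that overexpression can saturate the response, allowing the normal channel to draw level with a mutant around three times as active. You could pay for either screen having wrongly excluded NFAT. Settle that first.

1. Above all, harvest sooner. Use 100 ng each of channel and reporter plasmid per well, include neutral-plasmid controls, and lyse about 9 hours after adding the transfection mixture. Do not postpone this just because a channel must reach the membrane and signal through intermediates.
2. If you have the material, add a 24-hour dose series. Begin near 6 ng of channel plasmid and keep doubling until the output plateaus. Keep the reporter unchanged and top up to the same total DNA with neutral plasmid. One small reduction may not suffice.
3. Calculate induction as channel signal divided by control signal at that time. Then calculate mutant induction divided by normal induction separately for every dose and time.
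4. Use conditions where both channels clearly beat the control and still respond to more DNA or time. Move later if they sit near baseline. Move earlier or lower the dose if the curves flatten together.
5. Immunoblot under those same conditions to check that the channels are equally abundant.
6. Record each ratio with its time and dose.

Support for the 9-hour figure is limited, so verify the window for each cell line and reporter. Some lines preserve differences at 24 hours, and responses requiring differentiation may be too slow for early reading.

If the mutant leads early and at low doses, with the gap closing at high doses, pursue excess NFAT signaling. If the two match throughout the rising range, a broader screen becomes a reasonable investment.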